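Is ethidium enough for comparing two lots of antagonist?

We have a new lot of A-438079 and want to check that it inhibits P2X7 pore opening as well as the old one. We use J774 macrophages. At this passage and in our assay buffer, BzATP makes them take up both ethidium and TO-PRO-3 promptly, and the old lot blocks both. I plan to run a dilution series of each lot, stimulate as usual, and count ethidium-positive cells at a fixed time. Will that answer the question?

Yes, ethidium is a reasonable readout here. It can mislead when someone uses it to claim the canonical pore in uncharacterized cells, because such a small dye can enter cells that exclude larger ones. Your macrophages already show prompt, antagonist-sensitive TO-PRO-3 uptake at this passage and in this buffer. Their large pore is validated, so go ahead with your plan.

Put both dilution series on the same plate, with replicate wells and matched solvent. Include vehicle wells and wells with BzATP but no antagonist. Keep the preincubation time, agonist concentration, temperature and counting time the same throughout.

Call a cell positive when its fluorescence exceeds the vehicle mean plus three standard deviations, and leave out detaching cells, which may stain anyway. Calculate percent inhibition as 100 × (B − X) / (B − V), where B, X and V are the positive fractions with BzATP alone, BzATP plus antagonist, and vehicle. Fit a curve for each lot and compare the half-maximal inhibitory concentrations across independent runs.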